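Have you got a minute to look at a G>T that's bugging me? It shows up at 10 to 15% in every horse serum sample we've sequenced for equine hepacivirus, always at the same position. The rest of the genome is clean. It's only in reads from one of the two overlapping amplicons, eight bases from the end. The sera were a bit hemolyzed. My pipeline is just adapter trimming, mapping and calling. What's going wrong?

That's almost certainly primer sequence left in your reads. Adapter trimming doesn't remove PCR primers, and eight bases from the amplicon end puts you inside one. Those bases come from the oligo, while the overlapping amplicon reads the actual virus at that position and shows no change. Hemolysis wouldn't pick out one site in one amplicon in every horse.

Line the position up against your primer sequences as ordered, remembering to reverse complement the reverse primer. Most likely the primer has a mismatch or a degenerate base there. Then look at the frequency within that amplicon alone. Nearly all T suggests a fixed mismatch, diluted to 10 to 15% by the neighboring amplicon. A mixture suggests a degenerate base or alternative primers in the pool. If the primer should give only G, suspect a faulty or contaminated oligo stock.

The fix for all of these is to trim primers after mapping and before calling. Use ivar trim or samtools ampliconclip with a BED file whose coordinates match your exact reference, then sort, index and call again. With ampliconclip, use --both-ends if reads span the whole amplicon. With iVar, add -e if the amplicons were fragmented, so reads without primers are kept. The G>T should drop to background while the other amplicon preserves coverage, and you shouldn't need to resequence.

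If it survives, check in IGV that the primer bases really were clipped, since wrong coordinates are the usual reason. You can also remove the primers by sequence with cutadapt, or as a last resort mask that site. Regenerate your consensus genomes afterward too, because untrimmed primers can hide real differences at every other primer site.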